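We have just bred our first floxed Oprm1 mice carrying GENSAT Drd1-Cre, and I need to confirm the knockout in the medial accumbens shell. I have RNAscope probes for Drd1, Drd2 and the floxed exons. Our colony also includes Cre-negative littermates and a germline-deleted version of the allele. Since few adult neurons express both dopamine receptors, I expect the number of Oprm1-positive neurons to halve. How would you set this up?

The usual check looks for that halving and treats D2 neurons as normal, but it assumes the selectivity you need to prove. With this driver, most shell D2 neurons can lose the message as well. Recombination records a cell's whole history of Cre expression, so low adult overlap is no guarantee.

1. Hybridize conditional, Cre-negative and germline-null sections in one batch, with both cell markers.
2. Get the probe's exact boundaries. If it reaches retained exons, it may detect a truncated transcript, which you can test for by RT-PCR across the deletion.
3. Fix intensity and dot-count cutoffs using the Cre-negative and null sections, then count blind. A one-dot rule can make about a fifth of null cells look positive.
4. From the positive fractions, compute retention separately for D1 and D2 neurons as (conditional − null) / (Cre-negative − null).

A selective knockout retains almost nothing in D1 cells and almost everything in D2 cells. If both drop, you cannot assign a phenotype to D1 cells alone. The evidence for D2 loss is narrow and its mechanism unsettled, so your allele may still prove selective.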